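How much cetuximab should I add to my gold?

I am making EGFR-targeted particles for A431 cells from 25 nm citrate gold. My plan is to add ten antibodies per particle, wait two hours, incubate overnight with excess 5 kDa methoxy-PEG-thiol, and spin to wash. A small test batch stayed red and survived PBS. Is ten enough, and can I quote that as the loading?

Best answer: Ten is a sensible input, but your final loading could be undetectable. PEG-thiol appears to evict adsorbed antibody even from uncrowded gold, and PEG alone explains the salt stability. Before mixing with gold, treat cetuximab with 2.5 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate (pH 8.6, 4 °C, overnight). This tethers it through sulfur, so expect around five of your ten to remain. Not everyone sees the same loss, so make both versions, release their protein with DTT and hot SDS, and quote what you measure by SDS-PAGE.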